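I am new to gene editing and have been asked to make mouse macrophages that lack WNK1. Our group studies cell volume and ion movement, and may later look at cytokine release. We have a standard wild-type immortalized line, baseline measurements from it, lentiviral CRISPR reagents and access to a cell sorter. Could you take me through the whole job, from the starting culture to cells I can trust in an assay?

Your choice of starting cells matters most, and the wild-type line will probably give you no nulls. WNK1 responds to falling chloride by activating transporters that restore chloride and potassium. Without it, NLRP3 fires more readily, and nulls probably die during expansion. Picking early or keeping slow growers will not remove this pressure.

1. Decide which assays require the inflammasome. Volume and transport work usually does not, whereas NLRP3-driven IL-1β release does.
2. For the former, get a line deficient in ASC, NLRP3 or caspase-1. If you make your own, first show that it releases no IL-1β after LPS plus nigericin.
3. Transduce it with Cas9-GFP and Wnk1 exon 1 guides, sort fluorescent cells, and grow single clones.
4. Screen 30–40, anticipating that about a fifth will be null. Your chance of at least one among n clones is 1 − (1 − p)^n, where p is the null fraction.
5. Sequence candidates and blot for WNK1, running a gradient gel and transferring overnight in the cold. Reject heterozygotes, which retain WNK1 function.
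6. Compare several nulls with control clones from the same deficient parent. Follow propidium iodide uptake or LDH release, because dying cells swell and can mimic defective volume control.
7. For inflammasome work, immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2. Expand them first, apply 4-hydroxytamoxifen for 48 hours at a dose titrated by blot, and assay promptly beside treated controls without cloning. Primary cells from homozygous floxed LysM-Cre mice also serve.

This advice rests on limited evidence. Death during cloning has not been observed directly, rare nulls may survive, and primary nulls are viable. Cloning under inflammasome inhibitors and recovery from hypertonic shrinkage remain untested. To check the barrier yourself, edit your wild-type line alongside its deficient derivative and compare early editing with the final clone genotypes.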